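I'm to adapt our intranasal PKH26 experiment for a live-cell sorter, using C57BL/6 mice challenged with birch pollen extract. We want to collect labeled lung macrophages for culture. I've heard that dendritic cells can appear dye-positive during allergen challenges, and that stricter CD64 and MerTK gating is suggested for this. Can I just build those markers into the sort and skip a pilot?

The natural first move is to gate tightly on CD64 and MerTK, see that monocytes and granulocytes are dark, and start sorting. The gate is worth trying, but that check cannot validate it. Those populations stay essentially negative even while the dendritic cell gate is transiently positive.

The effect is known for CD11b-positive dendritic cells in BALB/c mice given dust mite for two weeks. I'm changing both strain and allergen. Even there, stricter gating is a first attempt whose results need confirming. Macrophages may be spilling into the dendritic cell gate, or dendritic cells may be engulfing labeled cells. So I need a pilot.

I'll begin with an early harvest. In the dust mite protocol, 75 µl of 13 µM dye given 18 hours ahead labels about four fifths of both alveolar and interstitial gates. I'll measure my own two baselines and won't treat interstitial labeling as failure.

The essential samples come during challenges. If those run on days 7–11, days 8 and 12 are sensible picks, though not established peaks. Each needs dye with pollen, dye with saline, and pollen without dye for thresholds. I'll start with three or four mice per group, remembering that this could miss a faint signal and that one clean day is inconclusive.

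I'll gate dendritic cells, monocytes, granulocytes and both macrophage compartments before displaying PKH26. Low versus high CD68 is a workable way to separate dendritic cells from macrophages, but it requires intracellular staining, so I'll use it on a fixed aliquot.

Then I'll compare ordinary and strict gates. Losing the dendritic cell signal would point to spillover, and seeing it in undyed mice would point to autofluorescence. I'll track labeled counts and fractions for each macrophage compartment against its baseline to confirm those results hold.

I'm booking the pilot first and will fix the sort gates from it.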